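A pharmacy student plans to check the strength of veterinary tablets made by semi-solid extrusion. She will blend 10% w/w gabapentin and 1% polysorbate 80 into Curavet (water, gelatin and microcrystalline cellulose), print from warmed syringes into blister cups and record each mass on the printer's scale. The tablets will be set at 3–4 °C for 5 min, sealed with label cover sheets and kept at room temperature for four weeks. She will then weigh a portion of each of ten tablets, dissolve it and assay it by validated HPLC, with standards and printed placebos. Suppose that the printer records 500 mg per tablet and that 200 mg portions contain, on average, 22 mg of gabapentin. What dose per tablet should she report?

The tempting calculation is 22 mg in 200 mg, or 11% w/w, multiplied by 500 mg to give 55 mg. However, that combines a concentration measured after four weeks with a mass recorded at printing, so it works only if the tablets have kept their weight.

These are water-rich gelatin gels, sealed with label sheets that she cannot assume are a good vapour barrier. Evaporation removes mass while leaving the gabapentin behind. To raise the concentration from 10% to 11%, a tablet need only fall from 500 mg to about 455 mg. Losing 45 mg of water over four weeks at room temperature is entirely plausible. The HPLC standards and placebos would not reveal this, because the measured concentration would be correct.

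Uneven mixing or settling in the warm syringe could also enrich some tablets, but a 10% excess across ten of them is less likely in a viscous paste, provided that they span the print run. A dried surface could bias the portions too, so she should cut representative wedges or dissolve whole tablets. Gabapentin can form its lactam during storage, but that would lower the result and cannot explain the excess.

She should not report 55 mg from these figures. The likeliest dose is about 50 mg per tablet, with the higher concentration reflecting roughly 9% mass loss, although that remains an inference from the formulation until she measures it. She should weigh each whole tablet immediately before cutting it and multiply that mass by its assayed fraction, so that a 455 mg tablet at 11% gives 50 mg. Alternatively, she can dissolve and assay whole tablets, which gives the dose directly. Only if the stored tablets still weighed 500 mg would 55 mg be justified.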